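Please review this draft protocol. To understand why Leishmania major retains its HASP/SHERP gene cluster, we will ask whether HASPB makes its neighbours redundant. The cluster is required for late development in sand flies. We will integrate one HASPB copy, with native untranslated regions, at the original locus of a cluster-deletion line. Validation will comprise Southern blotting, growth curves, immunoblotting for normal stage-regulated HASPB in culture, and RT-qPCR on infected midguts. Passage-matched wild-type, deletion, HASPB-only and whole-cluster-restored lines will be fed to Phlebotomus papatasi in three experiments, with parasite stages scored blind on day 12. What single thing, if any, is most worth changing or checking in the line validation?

The inference I need to protect is that any gap between the HASPB-only and whole-cluster lines reflects the missing neighbours. Prolonged culture and transfection can reduce fitness in flies, but passage matching, growth curves and the restored line address that reasonably well. Southern blotting should catch incorrect integration or extra copies. One copy might give less protein than wild type, although the immunoblot should reveal a gross shortfall in culture.

What remains is whether the lines make comparable HASPB inside the fly. Native untranslated regions and the original locus help, but the gene has still been removed from its surrounding array, and differentiation in culture does not reproduce all the signals in a midgut. The construct could behave normally in a flask and yield little protein in the vector. Failed rescue would then look like a requirement for HASPA or SHERP when HASPB had never been adequately supplied. Successful whole-cluster rescue would not expose this, because it restores the surrounding sequences along with the genes.

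Does the midgut RT-qPCR close that gap? Only partly. Leishmania regulates expression largely after transcription, including through translation and protein turnover, so normal RNA does not guarantee normal protein. The midgut populations may also differ in composition. HASPB rises late in development, so a stalled line would show little transcript whether poor expression caused the arrest or merely followed from it. A bulk midgut immunoblot would share that ambiguity. I need to see protein in individual parasites at comparable stages.

The main risk is therefore a misleading failure to rescue, and the one addition I would make is HASPB immunofluorescence on midgut-derived parasites. I would compare signal and localization with the wild-type and whole-cluster lines at the latest stages they share, using the deletion line for background. Unless comparable protein is demonstrable there, I would not take failed rescue as evidence that the neighbouring genes are needed.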